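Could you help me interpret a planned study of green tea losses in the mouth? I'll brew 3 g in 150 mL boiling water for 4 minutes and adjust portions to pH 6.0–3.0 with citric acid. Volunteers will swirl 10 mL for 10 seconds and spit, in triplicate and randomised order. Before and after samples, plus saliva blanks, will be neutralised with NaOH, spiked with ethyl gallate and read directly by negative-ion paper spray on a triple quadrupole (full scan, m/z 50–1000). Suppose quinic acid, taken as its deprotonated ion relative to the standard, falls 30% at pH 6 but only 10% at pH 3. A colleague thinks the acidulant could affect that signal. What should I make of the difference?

Your readout counts every ion arriving at a given nominal mass, with no chromatography beforehand. Deprotonated quinic acid is at m/z 191.06 and deprotonated citric acid is at 191.02, which a triple quadrupole in full scan cannot separate. Neutralising leaves the citrate in place, and neither ethyl gallate nor saliva blanks correct for it.

The overlap is probably large. As rough estimates, your brew contains one or two millimolar quinic acid, while reaching pH 3 could take five to ten millimolar citric acid. The pH 6 portion needs little or none. Suppose quinic acid fell 30% in both, but citrate supplied two thirds of the signal at pH 3 and was barely lost. You would see exactly your 10% fall, with no pH effect at all.

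Saliva also dilutes the sample, and a standard added after spitting cannot correct for that. One millilitre would lower concentrations by about 9%, enough to explain the pH 3 result alone. Acid stimulates salivation, however, so dilution would tend to produce the opposite trend between conditions.

Your colleague is right, and I would not read the difference as reduced quinic acid loss in acid. Most likely, the pH 3 measurement mainly follows citrate. Check by running water with the same citric acid dose through the procedure. Then use LC separation, high resolution or MS/MS, trying 191 to 93 for quinate and 191 to 111 for citrate and verifying selectivity with standards. Calibrate at each citrate level to cover ion suppression, and weigh the expectorate so you can compare amounts recovered.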